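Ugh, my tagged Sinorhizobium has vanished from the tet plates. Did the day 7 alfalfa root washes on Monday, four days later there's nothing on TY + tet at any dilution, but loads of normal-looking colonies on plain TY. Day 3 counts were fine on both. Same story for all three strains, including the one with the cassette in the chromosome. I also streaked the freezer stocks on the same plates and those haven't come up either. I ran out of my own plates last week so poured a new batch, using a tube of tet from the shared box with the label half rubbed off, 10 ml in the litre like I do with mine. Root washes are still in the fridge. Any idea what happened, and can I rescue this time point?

Your new plates almost certainly have too much tet, and the time point is probably recoverable. The freezer stocks failed too, so the plates are at fault. If 10 ml per litre normally gives you 10 µg/ml, your stock is 1 mg/ml, whereas shared stocks are often 5 to 15 mg/ml, giving 50 to 150 µg/ml. The tube could also be a different antibiotic. Either way, bin the batch.

- Make fresh tet from powder today and pour plates at your usual final concentration, adding it at about 50°C and keeping them dark.
- Vortex the washes well and replate fresh dilutions on tet and plain TY, including one dilution lower than usual. Streak the freezer stocks and an untagged strain alongside, but don't wait for those results.
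- Keep Monday's plain TY plates. Patch 50 to 100 colonies per sample onto the new tet plates, then multiply the resistant fraction by the original count. This is probably your best day 7 estimate, because it avoids any storage effect.

Sinorhizobium usually survives a few days in the fridge, and comparing the new plain TY counts with Monday's will show any drift. If they agree within about twofold, use the new tet counts and note the delay. Otherwise, use the patching estimate, and do the same for every sample.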